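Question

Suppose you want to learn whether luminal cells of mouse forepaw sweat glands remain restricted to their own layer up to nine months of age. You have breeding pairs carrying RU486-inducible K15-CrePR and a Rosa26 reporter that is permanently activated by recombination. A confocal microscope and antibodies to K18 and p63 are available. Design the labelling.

Model answer

Dilution of label is no concern, because daughter cells inherit the recombined reporter. The weak point is that a lone marker defines the starting population. Markers can be common to several lineages in states where their exclusivity was never established, so outsiders get counted in. The macrophage marker CD115, for instance, also picks up apparent dendritic cells in the mouse abdominal cavity. If K15 similarly picked up long-lived myoepithelial cells, luminal cells would wrongly appear to generate both layers.

Induction age appears to be decisive. K15-CrePR can be luminal-selective during gland morphogenesis but mark both layers in adults, and cutting treatment to two days is unlikely to help. Give RU486 daily on postnatal days 5–9. Since other laboratories' experience is mixed, verify the age effect with an adult-induced pilot. Stain early-induced paws at day 22 for K18 and p63, requiring clear luminal labelling and almost no labelled myoepithelium. Keep littermates to nine months without further drug, then compare them with that baseline and with separately housed, age-matched vehicle controls.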